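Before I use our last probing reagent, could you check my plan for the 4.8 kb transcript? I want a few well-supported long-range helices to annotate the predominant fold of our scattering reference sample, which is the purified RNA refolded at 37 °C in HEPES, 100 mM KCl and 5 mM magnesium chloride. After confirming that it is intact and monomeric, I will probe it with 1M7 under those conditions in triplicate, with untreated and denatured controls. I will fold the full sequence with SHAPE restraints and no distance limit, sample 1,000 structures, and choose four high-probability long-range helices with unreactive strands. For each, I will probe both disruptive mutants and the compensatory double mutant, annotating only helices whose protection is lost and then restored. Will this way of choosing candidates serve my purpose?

Low 1M7 reactivity tells you that a nucleotide is constrained, without identifying its partner. Across 4.8 kb there are many possible partners, and folding with no distance limit can join two quiet stretches that actually pair locally. Sampling 1,000 structures does not cure that, because every sample comes from the same imperfect energy model. If you were annotating directly from those probabilities, I would be worried.

You are using them only to nominate helices, though, and the mutants supply the missing evidence. If two strands pair with each other, changing either should expose its partner, and the compensatory combination should protect both again. If they belong to separate local structures, combining two disruptions is very unlikely to repair them. A wrong prediction therefore costs you reagent but should not become an annotation. A real helix could fail because a freed strand finds another partner, so you may finish with fewer than four. Since you want a few secure helices and no complete map, that loss is tolerable.

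Could a helix pass while belonging only to a rare conformation? Probing averages over molecules, so breaking a rare helix would barely change the profile. Strong initial protection, followed by clear loss and rescue, points to a pairing present in much of the sample. Your preference for unreactive strands will miss transient contacts, which suits an annotation of the predominant fold. Pairing between molecules could imitate a long-range helix, but you are confirming that the RNA is monomeric. Refolded RNA may also differ from RNA in cells, but the refolded material is itself your scattering reference, and you are probing it under the matching conditions.

I think this selection will serve your purpose, and I am more confident in the helices that pass than in how many will. Go ahead as planned, dividing the 1M7 into dry aliquots at the outset so that enough remains active for the twelve mutant RNAs.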